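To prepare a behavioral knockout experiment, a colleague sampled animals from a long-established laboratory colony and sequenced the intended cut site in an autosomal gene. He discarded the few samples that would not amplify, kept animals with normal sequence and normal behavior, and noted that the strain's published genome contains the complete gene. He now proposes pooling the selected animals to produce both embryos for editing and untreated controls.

None of these checks excludes a carrier of an existing deletion. Sequencing misses a chromosome lacking a primer site, normal behavior is expected with a recessive allele, and the published genome describes other individuals. Pooling carriers could generate natural knockouts among the controls, weakening the contrast he hopes to measure.

The essential revision is to demonstrate two copies in each breeding male and female. He should quantify the target against a single-copy autosomal locus by locally validated qPCR or digital PCR, keeping animals near 1 and removing those near 0.5.

He should also retrieve the discarded samples, which may be his most informative ones. If the target and a neighboring exon repeatedly fail while an unlinked locus amplifies, he should map the gap and confirm it in cDNA. Whether this colony has such an allele is unknown, but even a few percent homozygotes would imply roughly a quarter to a third carriers under random mating.

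Families should come from single pairs and remain separate until offspring dosage and behavior are checked. Later, apparently homozygous edits need both a two-copy result and two edit-carrying parents.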